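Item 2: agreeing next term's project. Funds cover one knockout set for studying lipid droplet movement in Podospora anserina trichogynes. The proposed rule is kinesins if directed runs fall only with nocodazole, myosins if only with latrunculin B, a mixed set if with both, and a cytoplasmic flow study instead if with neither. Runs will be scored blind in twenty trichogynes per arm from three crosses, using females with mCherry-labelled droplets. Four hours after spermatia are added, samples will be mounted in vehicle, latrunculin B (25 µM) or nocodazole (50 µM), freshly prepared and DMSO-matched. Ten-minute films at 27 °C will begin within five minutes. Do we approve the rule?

A trichogyne spends four hours with spermatia while its cytoskeleton is intact, and first meets a drug when it is mounted. Filming starts at most five minutes later and is over by about fifteen. In that interval the compound must reach the cell through the mounted material, cross the wall and membrane, and remove enough filaments to stop transport. Fresh solutions exclude degraded working dilutions, matched DMSO covers solvent effects, and blind scoring across three crosses guards against bias and an odd culture. None of these shows that the tracks have gone.

Latrunculin B often acts within minutes in fungal hyphae, so the short exposure may suffice, though that is uncertain for trichogynes. Nocodazole is the greater risk. Its effectiveness varies among fungi, and stable microtubules can persist after dynamic ones disappear. A droplet on a surviving microtubule could keep running throughout the film, even at a nominal 50 µM. Twenty trichogynes would then give a consistent negative for a treatment that had not worked.

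The rule turns such negatives into spending decisions. If nocodazole fails, purely microtubule-based movement is read as cytoplasmic flow, and movement using both systems is assigned to myosins alone. If latrunculin fails, a mixed mechanism is assigned to kinesins. Only a fall with both drugs avoids relying on an absent effect. Even a true nocodazole response would leave dynein as a candidate, but that is an ordinary limit on choosing a first knockout set, whereas an ineffective drug could send the whole term toward the wrong filament system.

Approve the rule only on condition that a short pilot shows both drugs working within the filming window. Mount trichogynes exactly as planned and examine microtubules and actin, by reporters or fixed staining, at the start and end of that window, alongside vehicle. If each drug has removed its own target by the start and spared the other, apply the rule as written. If not, lengthen the pretreatment or substitute an inhibitor such as carbendazim for nocodazole, and confirm disruption before collecting the films that decide the project.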